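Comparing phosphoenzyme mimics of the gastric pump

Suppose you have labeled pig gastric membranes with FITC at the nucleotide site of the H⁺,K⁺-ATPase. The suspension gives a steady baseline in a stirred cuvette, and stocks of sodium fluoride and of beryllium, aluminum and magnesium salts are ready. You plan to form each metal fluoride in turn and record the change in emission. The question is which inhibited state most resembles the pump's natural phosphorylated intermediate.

Conformational signals from this label amount to less than a tenth of its brightness, so nonspecific quenching easily overwhelms them. Aluminum fluoride, made from 1 mM AlCl₃ and 4 mM NaF, quenches strongly, and a three-way ranking would mistake that for a distinct conformation. Fluoride-free and unlabeled-membrane controls miss it because neither contains both dye and complex. Study the aluminum state structurally or by radiolabeled antagonist binding.

For the others, stir about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂ at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm. Use three cuvettes.

1. Form true E2P with 5 mM MgCl₂ and 5 mM phosphate. Expect roughly an 8% rise.
2. Add 1 mM BeSO₄ and 4 mM NaF. Expect a similar rise.
3. Add 5 mM MgCl₂ and 10 mM NaF. Expect a comparable fall, and record for ten minutes.

Calculate 100 × (plateau − baseline)/baseline, corrected for dilution and drift, and compare sign and size with true E2P. The quenching mechanism is unproven, but you can test for interference by adding each complete mixture to free dye.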